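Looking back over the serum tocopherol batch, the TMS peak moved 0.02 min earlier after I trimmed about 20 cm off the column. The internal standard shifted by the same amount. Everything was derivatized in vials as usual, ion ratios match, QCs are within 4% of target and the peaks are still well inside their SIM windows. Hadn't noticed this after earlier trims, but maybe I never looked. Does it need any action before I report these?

No action is needed, so go ahead and report them. Trimming shortens the path through the column, and a shift of 0.02 min, just over a second, is entirely reasonable for 20 cm. The internal standard moved with the analyte, the ion ratios confirm identity, and the QCs show that quantitation is unaffected.

Earlier trims probably did much the same. Just note this one in the maintenance log, and update the expected retention times and column length when convenient so that successive trims don't walk the peaks toward the edges of the SIM windows.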